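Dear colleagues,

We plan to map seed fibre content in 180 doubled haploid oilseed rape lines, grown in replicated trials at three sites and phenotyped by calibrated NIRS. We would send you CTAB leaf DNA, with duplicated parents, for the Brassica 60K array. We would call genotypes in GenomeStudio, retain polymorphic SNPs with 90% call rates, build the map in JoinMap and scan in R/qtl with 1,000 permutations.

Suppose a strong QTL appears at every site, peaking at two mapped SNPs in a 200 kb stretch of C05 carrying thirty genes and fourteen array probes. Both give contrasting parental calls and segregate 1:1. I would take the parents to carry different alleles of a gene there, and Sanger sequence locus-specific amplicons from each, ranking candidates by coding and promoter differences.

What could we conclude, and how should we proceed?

A strong peak at all three sites would be good evidence that an inherited difference linked to these markers affects fibre. Permutation thresholds make chance an unlikely explanation, and random NIRS error would weaken a peak rather than create one. With 180 lines, however, the support interval may well extend beyond 200 kb, so the thirty genes are a provisional list.

The less secure step is assuming that both parents possess those genes. Oilseed rape carries closely related A and C genomes, and exchanges between them often delete a segment or replace it with its counterpart. Part of C05 could therefore be missing in one parent, perhaps replaced by A05 sequence, with fibre responding to gene content or dosage.

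The peak rests on only two of fourteen probes. The other twelve may simply be monomorphic, which would be unremarkable. However, probes within a deletion would fail in roughly half the lines, and the 90% call rate filter would silently remove them. The two survivors do not exclude this, because a probe that also binds A05 can give a clean, contrasting call when its C05 target is absent. A deletion also segregates 1:1, and duplicated parents would reproduce the same calls.

Sanger sequencing could then mislead. A locus-specific reaction would fail in one parent, inviting primer redesign until the A05 copy amplified. Differences between the two genomes would then be ranked as though they were coding or promoter alleles.

The QTL could be accepted with high confidence, but a structural difference remains a real risk that these results cannot settle. One check should precede sequencing: inspect the unfiltered calls and intensities for all fourteen probes, their neighbours and their A05 counterparts, in parents and lines. If adjacent probes lose signal together in one QTL class, pursue segment loss or exchange as the leading explanation. If both classes show normal signal, proceed with the amplicons, treating the ranked genes as candidates.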